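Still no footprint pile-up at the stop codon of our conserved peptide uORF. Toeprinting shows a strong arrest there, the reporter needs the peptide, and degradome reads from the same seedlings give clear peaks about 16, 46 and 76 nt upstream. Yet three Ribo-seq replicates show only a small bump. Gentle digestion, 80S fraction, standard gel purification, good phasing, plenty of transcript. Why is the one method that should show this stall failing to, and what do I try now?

You are probably discarding the stalled ribosomes. Your 30 nt degradome spacing suggests a ribosome at the stop with two queued behind it. Collided ribosomes resist cleavage between them, so gentle digestion leaves disomes and trisomes, which both 80S selection and the standard gel cut exclude.

1. Digest as before, but collect the 80S, disome and trisome fractions, or pellet everything through a sucrose cushion.
2. Cut about 50 to 75 and 80 to 100 nt alongside 20 to 38 nt, keeping libraries separate.
3. Sequence at least 100 cycles and relax length filters. Expect disome 5′ ends near 46 nt upstream and trisome ends near 76.

Standard cuts also lose 21 to 25 nt footprints from ribosomes with a vacant A-site. Their enrichment at stops is uncertain and their share varies between labs, so plot them separately at your stop.

For a quick check first, probe a northern of digested RNA for the uORF, looking for 60 and 90 nt fragments. If disome libraries are impractical, try stronger digestion, which may release monosomes.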